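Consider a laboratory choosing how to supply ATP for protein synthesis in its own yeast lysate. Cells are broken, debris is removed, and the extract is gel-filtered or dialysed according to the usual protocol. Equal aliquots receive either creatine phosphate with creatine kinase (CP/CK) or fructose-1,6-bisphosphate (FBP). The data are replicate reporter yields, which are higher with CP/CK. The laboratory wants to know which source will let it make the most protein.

Concluding that CP/CK is simply better would mistake a ranking in one preparation for a ranking in all of them.

Write yield as Y(source, lysate). The data estimate Y(FBP, desalted) − Y(CP/CK, desalted). CP/CK supplies both substrate and enzyme, whereas FBP relies on the lysate's glycolysis. Desalting removes small molecules, probably including some that glycolysis requires, so it can penalise the first term more than the second.

It follows that Y(FBP, crude) − Y(CP/CK, crude) may have the opposite sign. In crude Pichia lysate, FBP can yield about double, although evidence is sparse and superiority in Saccharomyces is unproven. Nor can supplemented lysate stand in for crude, because the lost components are unidentified and NAD and phosphate appear insufficient. The crude terms must be measured, which leads to this procedure.

1. Retain the small molecules. Take up washed cells at 1 mL per gram in 30 mM HEPES (pH 7.4), 100 mM potassium acetate, 2 mM DTT and protease inhibitors. Disrupt them cold with 0.5 mm zirconia beads, starting with two 15-second cycles. Clarify for five minutes at 1,500 g, then ten at 8,000 g.

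2. Measure all four terms by desalting only a fraction. Use 20 mM source, 35% lysate, a single reporter and no-template controls.

3. Determine supplement effects in crude lysate, since NAD's can be negative. Run the eight combinations of 0.33 mM NAD, 0.15 mM cyclic AMP and 20 mM phosphate, each present or absent, in triplicate. Retain only beneficial additions.

4. Maximise each source separately. For FBP, fit Y = b₀ + Σbᵢxᵢ + Σbᵢᵢxᵢ² + Σbᵢⱼxᵢxⱼ (i < j) to a central composite design whose factors x are FBP, magnesium, buffer, nucleotides and potassium. Begin near 40 mM FBP, 7.6 mM magnesium acetate, 60 mM HEPES, 140 mM potassium acetate, 0.5 mM ATP, 1 mM other nucleoside triphosphates and 0.1 mM amino acids.

5. Validate using lack of fit, predicted R² and independent lysates.

Select crude lysate with FBP when its yield equals or exceeds the best CP/CK yield. If the application demands desalting, the crude options are unavailable and CP/CK remains the default.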